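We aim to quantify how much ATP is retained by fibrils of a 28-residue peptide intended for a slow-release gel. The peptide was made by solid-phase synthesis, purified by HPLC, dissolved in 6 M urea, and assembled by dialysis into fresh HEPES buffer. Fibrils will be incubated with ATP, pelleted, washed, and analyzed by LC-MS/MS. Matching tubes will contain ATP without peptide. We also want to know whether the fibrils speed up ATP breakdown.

Proteins isolated from cells can bring host ATP and ADP through urea treatment and dialysis, and they need a separate extraction without added ATP to account for it. This peptide was chemically synthesized and has encountered neither cells nor nucleotides. It has no such source of background, so the ordinary subtraction of ATP without peptide is appropriate.

1. Prepare three independent fibril assemblies. Incubate each with ATP beside a peptide-free tube matched for ATP concentration, volume, temperature, and time. That tube accounts for free nucleotide surviving the washes and for spontaneous hydrolysis.
2. Withdraw well-mixed aliquots from both tubes at the start and at regular intervals. Quench them immediately in cold methanol with internal standards, and keep them for the rate calculation.
3. Centrifuge and wash the remainders on the same schedule, including tubes with no visible pellet. Consistent timing matters because bound ATP can escape during each wash.
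4. Resuspend each pellet and assay a known fraction for peptide, so that lost fibrils are not mistaken for weak binding.
5. Extract the rest with 80% methanol containing labeled ATP and ADP standards.
6. Calibrate in matching nucleotide-free extraction medium, and run solvent after concentrated samples. Confirm that ATP and ADP elute separately, since ATP can fragment into ADP in the ion source.
7. For each nucleotide, calculate occupancy as (moles with fibrils − moles in the peptide-free tube)/moles of peptide extracted. Report the mean and uncertainty, and conclude that nucleotide is retained if the value exceeds that uncertainty.
8. Fit ADP concentration against time in the unseparated aliquots. Subtract the peptide-free slope and divide by peptide concentration to obtain turnover. Confirm any activity by measuring phosphate release.

Occupancy will be reported as a lower bound. If ATP washes off rapidly, we will switch to an equilibrium binding measurement.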